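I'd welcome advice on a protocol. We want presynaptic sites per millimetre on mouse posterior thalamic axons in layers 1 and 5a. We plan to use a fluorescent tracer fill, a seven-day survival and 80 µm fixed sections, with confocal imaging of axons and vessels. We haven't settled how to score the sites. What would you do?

A fill shows only the space that something occupies, and when that is the sole criterion, unrelated objects get counted together. Biofilm imaging suffers from this: in virus-infected cultures, bacterial clumps with no matrix look dark, as true biofilms do, and are scored with them unless controls expose the difference.

On your axons, a thickening without a synapse would be scored as a bouton and raise the estimate. This pathway also makes synapses between swellings, perhaps a quarter of its total on limited evidence, so you could well end up too low overall.

Count varicosities, but measure both errors, since labs' results vary and no one correction can be trusted across pathways and methods. In each layer, collect volume electron microscopy spanning at least 40–50 µm each way, and register it on vessel branch points. Trace the axons crossing a 5 µm box at your axon's predicted position, dropping any that stray over 5 µm from its path. Confirm the survivor against previously marked varicosities. Inspect the swellings for p, the fraction that are synaptic, and the shafts too for s, the fraction of sites found optically. For N varicosities over length L, report p × N / (s × L), including uncertainty in both fractions and between animals.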